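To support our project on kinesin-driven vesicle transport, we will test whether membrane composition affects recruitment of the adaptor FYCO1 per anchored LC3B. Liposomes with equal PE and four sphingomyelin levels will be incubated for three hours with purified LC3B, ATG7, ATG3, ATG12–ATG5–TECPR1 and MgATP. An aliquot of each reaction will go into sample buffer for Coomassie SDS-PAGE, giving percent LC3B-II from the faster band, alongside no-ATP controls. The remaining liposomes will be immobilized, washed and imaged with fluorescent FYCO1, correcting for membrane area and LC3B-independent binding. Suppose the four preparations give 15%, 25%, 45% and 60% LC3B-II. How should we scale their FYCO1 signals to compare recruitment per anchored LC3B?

The obvious scaling is to divide the corrected signals by 0.15, 0.25, 0.45 and 0.60. With equal LC3B and lipid inputs, those fractions should track average anchored LC3B per membrane area. Washing removes free protein while the PE conjugate stays put, and the background correction covers direct lipid binding by FYCO1's FYVE domain.

Is the faster band really all anchored protein, though? The no-ATP lane shows that it requires activation, but not that it requires lipid. I recall that adenylated ATG8 proteins can also run ahead of the unmodified form, although I am unsure how much would accumulate here. Any soluble product would be counted on the gel and then washed away before imaging. A constant contribution would inflate the 15% value proportionally most, making that membrane look like a poor recruiter. Measuring LC3B on recovered liposomes would remove this ambiguity.

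Even with a perfect denominator, these membranes differ in two ways. Sphingomyelin promotes TECPR1-dependent conjugation, and the preparations span a fourfold range of apparent LC3B density. Division removes that difference only if FYCO1 binding is proportional to density. FYCO1 is a dimer with two LC3-interacting regions, so closer LC3B spacing could strengthen binding through avidity. At high coverage, crowding or depletion of FYCO1 could instead reduce binding per LC3B. Either would masquerade as a composition effect, and subtracting LC3B-independent binding corrects neither. With one density per composition, I cannot separate these explanations.

I therefore would not use the four percentages as scaling factors for this comparison. I would vary LC3B input at each sphingomyelin level to obtain overlapping densities, float the liposomes, and quantify the recovered LC3B-II against protein standards and recovered lipid. Then I would image those same preparations at a fixed FYCO1 concentration and compare corrected signal per LC3B at matched density. If the curves coincide, sphingomyelin acts through LC3B loading; if they separate, composition affects recruitment itself. Simple division risks reporting a loading effect as a change in recruitment.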